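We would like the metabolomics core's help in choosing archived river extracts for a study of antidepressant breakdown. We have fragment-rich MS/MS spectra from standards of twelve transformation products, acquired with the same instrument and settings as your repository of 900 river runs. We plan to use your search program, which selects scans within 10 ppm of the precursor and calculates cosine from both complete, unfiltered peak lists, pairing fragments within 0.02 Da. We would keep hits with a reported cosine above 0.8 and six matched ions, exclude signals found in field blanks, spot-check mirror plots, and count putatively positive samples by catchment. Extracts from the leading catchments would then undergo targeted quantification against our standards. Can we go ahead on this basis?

Let's see first whether an unrelated compound could easily pass. At a precursor near m/z 300, 10 ppm is 0.003 Da, which still admits isomers and a few other formulas. But with twenty reference fragments and a hundred sample peaks spread over 250 Da, pairing within 0.02 Da gives only about 0.3 chance matches. Real fragment masses cluster, so that is optimistic, yet six matches with the right intensities remain a demanding test.

Could the score flatter a poor match? That would worry me if the program discarded unmatched peaks, but it uses both complete lists, so unexplained signal counts against the hit. A surviving precursor or one common amine fragment can also dominate a cosine. Your references are rich in fragments, though, and the mirror plots would expose matches carried by one peak.

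The opposite possibility is that river background hides true hits. For an otherwise perfect match, cosine falls to 0.8 when unrelated signal has three quarters of the target's vector length. Ten target fragments of height 100 have a length of about 316, while a hundred background peaks of height 10 have a length of 100, giving a score near 0.95. Ordinary clutter therefore loses to a decent signal. Trace compounds, or those isolated alongside a strong interferent, risk being missed, as do precursors never selected for fragmentation. That would undermine a claim of absence, but you are choosing promising extracts, and favouring clear signals suits that purpose.

Different collision energies are no explanation for mismatches here, since the instrument and settings are shared. Field blanks deal with contamination, and counting samples prevents repeated scans of one peak from inflating a catchment. A close isomer could still pass, but the hits are labelled putative, and targeted analysis against your standards will test retention time as well as measure concentration.

I am fairly confident this will give you a useful shortlist, with the likely errors costing a few extra injections. Yes, go ahead as proposed.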